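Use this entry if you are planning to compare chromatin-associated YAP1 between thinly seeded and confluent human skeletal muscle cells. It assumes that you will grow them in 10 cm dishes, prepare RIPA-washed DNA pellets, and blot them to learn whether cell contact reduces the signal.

1. Decide whether you need washed pellets. For location alone, fractionate normally, which recovers nuclear YAP1 in several cell types. Labs get differing results, so check by immunofluorescence, and try DSP crosslinker if nuclear YAP1 runs as soluble.
2. For pellets, always crosslink first, because RIPA otherwise washes YAP1 out in these cells. Give rinsed, intact cultures 1 mM DSP in 6 mL PBS for 30 minutes at room temperature. Keep a control without it.
3. Quench for 15 minutes with 180 µL of 1 M Tris pH 8.0, so that crosslinking ends before lysis.
4. Extract, wash and sonicate the pellet. Release YAP1 using micrococcal nuclease with 2 mM CaCl₂ for 30 minutes at 37°C, and spin at 20,000 × g for 30 minutes.
5. Measure the released DNA, because sparse cultures yield more DNA as well as more YAP1. DSP might also trap unbound YAP1, so support binding claims with a mock digest and ChIP-qPCR.
6. Cleave the links with DTT sample buffer. Only around half the YAP1 is released, so load both supernatant and pellet.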